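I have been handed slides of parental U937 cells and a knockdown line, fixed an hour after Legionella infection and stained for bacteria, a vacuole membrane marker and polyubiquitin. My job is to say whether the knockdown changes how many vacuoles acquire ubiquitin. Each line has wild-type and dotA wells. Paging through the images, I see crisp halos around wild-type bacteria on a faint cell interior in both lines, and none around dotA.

Do I need anything beyond a count? I would if cytosolic polyubiquitin were drowning out my positive control. Then I would break the cells gently and stain vacuoles from the postnuclear supernatant. Experience with U937 varies between labs, so anyone repeating this should inspect their own controls.

Mine settle it, because both interiors are faint and wild type is plainly different from dotA. I will score the existing slides, setting the cutoff on dotA and choosing at least 100 vacuoles per replicate by membrane marker. I expect around 55–70% or somewhat more in parental cells.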